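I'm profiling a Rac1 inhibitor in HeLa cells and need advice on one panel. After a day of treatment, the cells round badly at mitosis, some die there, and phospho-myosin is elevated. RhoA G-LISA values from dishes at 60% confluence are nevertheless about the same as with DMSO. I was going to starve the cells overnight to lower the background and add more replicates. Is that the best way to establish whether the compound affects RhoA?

Keep the serum in, and spend those extra dishes on a G2 fraction. Losing Rac1 function can push RhoA up shortly before mitosis, and starvation would remove the very cells you need. They are already scarce. If only a share f responds by a factor k, from an otherwise equal baseline, the whole dish reads about 1 + f(k − 1). Even a tripling in 8% of cells would give only 1.16.

Here is what I would run.

1. Plan inhibitor and DMSO arms under three conditions: freely cycling with vehicle, G1/S and G2. Give the compound for the same duration throughout, and seed for equal, subconfluent density at a common endpoint.
2. For G1/S, apply 2 mM thymidine for 16–18 hours, release for 8–9 hours, and block again. For G2, start with about 9 µM RO-3306 for 16–20 hours. Nocodazole would hold your cells at the stage where they are dying.
3. Test the blocks with and without compound, since it may slow arrival in G2. Use the briefest treatments that give matching DNA profiles without toxicity.
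4. Harvest rapidly on ice while the block is still in place. After release, the arms could drift into different phases within minutes.
5. Assay equal protein and compare inhibitor with DMSO inside each condition, in three or more independent runs.
6. Validate the fractions with cyclin E for G1/S and cyclin B1 for G2. Look for low phospho-histone H3 in G2 and little cleaved caspase 3. Quantify total RhoA and phosphorylated over total myosin light chain in those same lysates.

The basis for expecting G2 is slim, and an inhibitor may act differently from a deletion, so take the other fractions seriously. If you find an increase, try rescuing rounding with Y-27632 or 5 µM blebbistatin. Repeat that in freely cycling cells, because the blocks have signaling effects of their own.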